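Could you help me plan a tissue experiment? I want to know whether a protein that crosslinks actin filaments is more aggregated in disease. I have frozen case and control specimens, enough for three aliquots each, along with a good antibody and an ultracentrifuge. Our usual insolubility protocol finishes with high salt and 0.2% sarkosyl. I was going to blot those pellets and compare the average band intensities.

Add a harsher preparation and base your answer on it. Your usual washes leave actin behind, so most of the band may be protein doing its normal job. If disease depletes that pool, the band can weaken while aggregates accumulate.

Work at 0–4 °C in 50 mM HEPES, pH 7.5, always keeping the pellet.

1. Extract a 10% homogenate twice with 0.5% Triton X-100, spinning at 20,000 × g for 20 minutes.
2. Wash twice with 1.6 M sucrose containing 0.5% Triton. From here, spin at 130,000 × g for 45 minutes.
3. Incubate for 16 hours in 1 M NaCl, 40 units/mL DNase I, 20 mM magnesium chloride and 30 mM calcium chloride. Spin, then wash without enzyme.
4. Wash twice with 0.5% sarkosyl, and dissolve in 8 M urea with 1% SDS.

Above all, pilot this first. Wash harder if actin is detectable, and more gently if a known aggregate vanishes. Then blot homogenate and both pellets from everyone. Opposite answers are not established as common, so check whether your preparations agree.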